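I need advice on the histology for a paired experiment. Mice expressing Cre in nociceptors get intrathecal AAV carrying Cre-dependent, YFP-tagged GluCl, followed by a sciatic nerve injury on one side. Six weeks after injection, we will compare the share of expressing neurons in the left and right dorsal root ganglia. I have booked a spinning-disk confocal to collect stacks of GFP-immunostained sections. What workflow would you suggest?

Change the label before you collect tissue. A channel-bound tag may accumulate too little for antibodies to separate expressing neurons from the rest, even on a confocal. A small background shift on the injured side could then look like a change in expression.

1. Use RNAscope with a probe matching YFP, since detecting transcripts does not require abundant protein.
2. Process fixed, RNase-free sections from both sides together, with a neuronal costain and a positive-control probe for RNA quality.
3. Run a negative-control probe on matching sections from each side. Set each cutoff at the corresponding background mean plus two standard deviations.
4. Hold laser power, exposure and stack depth constant. Divide neurons above the cutoff by all neurons scored, aiming for about 300 per side.
5. Give Cre-negative littermates identical injections and score them likewise to measure leak.

Compare sides within each mouse, describing the outcome as mRNA-positive neurons. Doubts about immunostaining rest on limited observation, so stain a few adjacent sections if you want to know how it performs in your hands.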